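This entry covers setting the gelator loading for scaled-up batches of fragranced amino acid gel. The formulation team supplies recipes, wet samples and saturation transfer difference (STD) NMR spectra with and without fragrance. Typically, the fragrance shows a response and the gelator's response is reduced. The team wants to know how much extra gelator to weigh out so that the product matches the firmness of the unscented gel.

The tempting first move is to add gelator in proportion to the lost STD, as though fragrance had displaced it. However, fibres have no set number of sites. Fragrance can build into them despite being bulky or visibly exchanging, and gelator STD can decline whether firmness rises, falls or holds. Topping up could worsen an already overstiff product.

1. Prepare an unscented control at identical gelator concentration, because replacing gelator with fragrance also dilutes it.
2. Wait for proton intensities to level off, then quantify fully relaxed spectra against a coaxial standard. Calculate solid fraction = 1 − visible concentration/total concentration. This shows whether any network material has actually dissolved.
3. Record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra to see whether the fragrance is rigid. Use wet samples, as drying deposits solutes. Broad peaks suggest incorporation. Sharp peaks matching the pure compound, plus new powder diffraction reflections, indicate separate crystals.
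4. Saturate only the network, for example at 0 ppm with a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀ and fit STD(t) = STDmax[1 − exp(−kt)]. Compare STDmax × k to reduce relaxation and rebinding bias. Very slowly exchanging molecules will be missed.
5. Combine the results, since STD alone cannot set the loading. Fragrance STD, broad CP/MAS peaks and more solid gelator make stiffening plausible, so add nothing yet. Weak STD without rigid peaks suggests surface contact, so provisionally keep the recipe. Neither signal, with more dissolved gelator, predicts softening, so try higher loadings and follow setting kinetics for hindered growth.
6. Check the assignment by measuring proton T₁ during warming. Incorporated, exchanging fragrance tracks the gelator, with similar values across its protons that separate on melting.
7. Fix the final loading by rheology on small batches, because this scheme has limited support across gelators and incorporation does not guarantee stiffness. Differences around 10% may be noise.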